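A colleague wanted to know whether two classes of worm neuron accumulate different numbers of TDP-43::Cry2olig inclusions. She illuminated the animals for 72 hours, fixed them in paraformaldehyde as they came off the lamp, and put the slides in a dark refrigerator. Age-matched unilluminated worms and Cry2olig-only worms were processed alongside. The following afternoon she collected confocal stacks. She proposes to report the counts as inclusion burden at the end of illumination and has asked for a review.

Her interpretation is sound. A night between illumination and imaging matters when the animals spend it alive. In living worm neurons, these inclusions can show no recovery from photobleaching after six hours of darkness and nevertheless dissolve at about twelve, with the signal eventually becoming mostly nuclear. Reports from different labs are mixed, so anyone holding live animals should check the lifetime by imaging separate cohorts across a day.

These worms, however, were fixed as illumination ended. Crosslinking holds the protein in place and stops the cellular activity that could redistribute or clear it. The slides represent lights-off even though they were read the next afternoon. She needs neither a dark time course nor an earlier microscope booking, and can proceed with the ordinary analysis.

1. Code the image files so that the scorer does not know the treatment, and confirm that acquisition settings match across groups.
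2. Identify both neuron classes in each animal. Exclude cells whose neurites cannot be traced, using the same rule throughout.
3. Count inclusions along an equal stretch of each neurite, such as 20 micrometers from the cell body, with fixed size and intensity criteria.
4. For each class, subtract the mean count in unilluminated animals from the mean in illuminated animals. This gives the light-induced burden and accounts for puncta that form without light or during processing.
5. Score the Cry2olig-only slides identically to see how much clustering the tag produces by itself.
6. Estimate the difference between classes with a confidence interval, treating neurons from the same worm as paired and accounting for independent plates. Check whether the classes express similar amounts of the fusion, since expression can influence counts.

The report should state the fixation and storage conditions. She can label the result as burden at the end of illumination, exactly as she proposed.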